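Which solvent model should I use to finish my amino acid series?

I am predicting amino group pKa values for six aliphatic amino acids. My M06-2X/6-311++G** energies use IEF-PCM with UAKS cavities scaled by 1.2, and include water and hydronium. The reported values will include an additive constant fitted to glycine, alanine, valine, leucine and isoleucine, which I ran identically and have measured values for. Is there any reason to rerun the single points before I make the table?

No, you can keep your IEF-PCM energies.

The choice of PCM variant matters when absolute pKa values are reported straight from computed free energies. Variants treat density outside the cavity differently, and IEF-PCM with UAKS tends to come out high. In that situation, D-PCM with escaped-charge compensation is preferable, apparently because it reduces the shared bias.

You are fitting a constant to close analogues, however, and that already absorbs a shared bias. After such a fit, IEF-PCM can do as well or better.

Calculate each raw value as ΔG/1.364 − 1.74 for proton transfer to water, using kcal/mol, 298 K and 1 M standard states. Average measured minus calculated pKa over your five reference amino groups, then add that average to the six predictions.

To estimate the remaining scatter, leave out each reference in turn and predict it from the other four. With so few references, this estimate will be rough. Label the table as calibrated, and don't carry the same constant over to carboxyls or side chains.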